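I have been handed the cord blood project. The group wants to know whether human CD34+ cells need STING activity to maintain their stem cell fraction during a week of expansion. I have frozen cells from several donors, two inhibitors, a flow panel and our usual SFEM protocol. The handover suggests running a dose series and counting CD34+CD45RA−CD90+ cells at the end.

What would a flat dose curve tell me? STING feeds interferon signaling, and mouse stem cells can have dependencies of that kind hidden in albumin-containing SFEM. The cultures differentiate and secrete inflammatory cytokines, which may supply what the drug removes. Adding more drug need not solve that.

So my most useful addition is an albumin-free polyvinyl alcohol (PVA) arm. I need a formulation suited to human cells, and I must confirm that vehicle cultures grow in it. I don't know that masking carries over from mice, so I'll check whether PVA actually lowers differentiation and secreted CCL5, IL-1β and IFN-β.

I'll divide every donor four ways, with drug or vehicle in each medium. I'll find the lowest effective dose in PVA and confirm with the other compound. On days 3 and 7, I'll take absolute stem cell counts and compute log(drug/vehicle). Then I'll subtract each donor's SFEM value from its PVA value and test against zero.

A negative difference would mean SFEM understates the drug's effect. Albumin might simply bind the compound, so I'll measure free drug before crediting cytokines.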